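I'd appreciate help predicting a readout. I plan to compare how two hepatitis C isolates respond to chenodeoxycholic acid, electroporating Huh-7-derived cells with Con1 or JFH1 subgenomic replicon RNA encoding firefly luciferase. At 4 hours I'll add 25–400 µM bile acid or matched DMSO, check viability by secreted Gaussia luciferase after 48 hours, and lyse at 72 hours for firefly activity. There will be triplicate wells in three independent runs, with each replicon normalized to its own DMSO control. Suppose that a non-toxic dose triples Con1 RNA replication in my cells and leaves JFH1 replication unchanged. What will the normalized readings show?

Let's write each reading as treated firefly divided by DMSO firefly for the same replicon. Con1 and JFH1 may differ greatly in RNA delivery and absolute brightness, but if we split each electroporation between treated and control wells, those factors cancel. Adding bile acid at 4 hours also leaves delivery untouched.

What might not cancel is an additive signal from input RNA, especially for the weaker Con1. If that made up half the control signal, a true tripling would read as twofold. By 72 hours, though, input RNA and its luciferase have largely decayed, so a Con1 replicon that replicates reasonably should sit well above this floor.

Only the treated wells see bile acid, so could it change the light produced per RNA? We would need a severalfold effect on translation or enzyme stability to erase or mimic this difference. That is unlikely at a non-toxic dose, and a general reporter effect would move both replicons.

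We therefore expect Con1 to read about threefold, or 300% of its DMSO control, and JFH1 about onefold, or 100%, with Gaussia roughly unchanged. At that dose, the normalized firefly readings should track the replication difference we supposed.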